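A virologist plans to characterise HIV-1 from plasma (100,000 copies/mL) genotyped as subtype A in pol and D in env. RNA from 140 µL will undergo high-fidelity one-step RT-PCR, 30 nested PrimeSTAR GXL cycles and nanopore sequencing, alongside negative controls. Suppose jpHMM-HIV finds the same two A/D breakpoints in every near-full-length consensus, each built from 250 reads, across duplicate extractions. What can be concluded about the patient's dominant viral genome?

Let's start with what could give us A in pol and D in env. We could have one recombinant genome, or separate A and D viruses that the two genotyping reactions picked up differently. Near-full-length sequencing can separate these, provided we haven't manufactured the linkage ourselves.

The main worry is template switching. If both subtypes were present, reverse transcriptase or incomplete PCR products could join them into chimeras. But to fool us, a chimera would have to dominate the product, and one with the same two junctions would have to dominate again in an independent extraction. We start with about 14,000 RNA copies in 140 µL. Even if only roughly 1% yield amplifiable long cDNA, and we use just part of the eluate, we probably have tens of founding templates. Switching would scatter junctions among those molecules. Hotspots exist, but the same double crossover taking over twice is very unlikely.

Could the consensus itself stitch a mosaic from a mixture? That would require the majority subtype to flip along the genome, as can happen with separately amplified fragments. Here our reads come from one long amplicon, so the same molecules vote throughout, and we can see both junctions on individual reads. With 250 reads, residual nanopore error is also far too small to mimic long blocks of A or D.

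We might also wonder whether the primers favour a minor variant. That would repeat across extractions, but it would need a strong bias, and the original genotyping already agrees with the mosaic.

So, with clean negatives, we can conclude that the dominant plasma genome is an A/D recombinant with two breakpoints in the sequenced region, located to within jpHMM's uncertainty intervals. This doesn't exclude minority variants or tell us whether the recombinant arose in this patient or was transmitted.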